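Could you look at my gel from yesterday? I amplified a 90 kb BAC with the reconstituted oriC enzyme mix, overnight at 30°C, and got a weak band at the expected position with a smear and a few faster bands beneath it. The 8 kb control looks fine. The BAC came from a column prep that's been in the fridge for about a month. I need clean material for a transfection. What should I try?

I can't see the gel here, but from your description I'd suspect damaged template first. Columns can shear and nick a 90 kb BAC, and a month in the fridge may add to that. With few intact circles, any smaller oriC-containing molecules get a head start. The good 8 kb control says the enzymes are active, though it is a much easier template.

Make a fresh prep from a single colony, using gentle alkaline lysis and isopropanol precipitation or a gravity anion-exchange kit intended for BACs. Use wide-bore tips, don't vortex, and let the pellet dissolve without overdrying. Check it by restriction digest, since deletions in the culture are the second possibility. The third is overlong incubation, which favours short products and concatemers.

To separate these, amplify old and fresh preps side by side at about 10 and 100 pg/µl, sampling at 6 hours and overnight, with a no-template control. Run the inputs and products both uncut and digested on 0.5% agarose at low voltage, or by pulsed field if available. The digest matters because large circles migrate misleadingly. If only the fresh prep works, it was the template. Extra bands already in the input mean you should pick another colony, while a clean early sample means you should stop sooner. Bands in the blank indicate contamination, quite possibly from the 8 kb control, so replace the reagents and set that tube up last.

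For transfection, pool several clean small reactions rather than reamplifying yesterday's product. Exonuclease V will remove linear smear, but it leaves smaller circles. Then extract gently with phenol and chloroform, ethanol precipitate, and keep the DNA at 4°C for use within a few days, avoiding spin columns.

If the next attempt is still messy or time is short, transfect an endotoxin-free BAC prep directly. A 500 ml culture usually gives tens of micrograms, enough for plenty of wells.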